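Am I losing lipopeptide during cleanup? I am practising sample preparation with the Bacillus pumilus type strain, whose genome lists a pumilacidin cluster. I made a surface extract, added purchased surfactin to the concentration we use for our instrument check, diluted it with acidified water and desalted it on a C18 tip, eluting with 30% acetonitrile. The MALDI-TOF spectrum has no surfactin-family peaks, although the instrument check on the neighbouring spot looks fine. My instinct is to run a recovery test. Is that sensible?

The surfactin you are looking for came from a bottle, and you added it before cleanup. You therefore know it was in the sample, and a recovery test is the right response.

Missing peaks need a different reading when you rely on the culture to supply the compound. Bacillus type strains can carry a lipopeptide cluster without making detectable product, and that applies to pumilacidin in yours. Questions about native production call for a confirmed producer and the appropriate fraction. But a strain's failure to make its own lipopeptide cannot explain a vanished spike, so proceed as you would for any lost standard.

1. Prepare another surface extract and divide it into three portions. Spike one before cleanup, reserve one for spiking afterwards, and leave one unspiked as background.

2. Pass each through its own tip. Keep the flow-through, wash and eluate separately.

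3. Elute each tip again with about 80–90% acetonitrile containing 0.1% trifluoroacetic acid. This is the most informative step, because surfactin is very hydrophobic and probably stays on C18 at 30%.

4. Spike the reserved portion's eluates at the concentration that complete recovery would give. Prepare the same concentration in clean solvent.

5. Spot everything in replicate with cyano-hydroxycinnamic acid and measure in positive reflector mode. Look for the standard's protonated ions and the sodium and potassium adducts 22 and 38 Da higher.

6. Locate the loss. Surfactin in the second eluate means your original solvent was too weak. Surfactin in the flow-through means poor binding, so dilute further or load less. A weak signal from the late spike, with a strong one in clean solvent, indicates ion suppression.

7. Correct the responsible step and repeat with a fresh spike. Treat the intensities as a rough guide, because MALDI response varies between spots.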